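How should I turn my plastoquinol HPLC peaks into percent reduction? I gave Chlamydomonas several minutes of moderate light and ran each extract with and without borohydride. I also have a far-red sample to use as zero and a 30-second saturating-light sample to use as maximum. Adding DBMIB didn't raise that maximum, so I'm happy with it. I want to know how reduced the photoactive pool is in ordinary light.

**Best answer:** First report the reduced fraction of total plastoquinone, F = untreated plastoquinol signal/borohydride-treated signal, for samples and both references.

Your "maximum" is not a ceiling. Brief saturating light reduces roughly half the total, whereas five minutes of moderate light can reduce about two-thirds. Exchange with stored plastoquinone is the likely, though unproven, cause. DBMIB agreement only supports saturation of the rapidly accessible pool.

Then give 100 × (F − F_ox)/(F_red − F_ox), using your far-red (ox) and saturating-light (red) references. Call it an index, keep values above 100%, and follow them up with a time course.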